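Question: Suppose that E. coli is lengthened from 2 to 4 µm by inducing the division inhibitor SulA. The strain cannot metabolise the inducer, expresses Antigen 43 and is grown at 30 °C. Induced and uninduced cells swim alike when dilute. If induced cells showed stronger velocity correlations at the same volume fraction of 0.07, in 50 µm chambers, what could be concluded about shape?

Model answer: The inducer cannot be fuelling the stronger flow, since the cells cannot metabolise it. The weakness is that the populations have been shown to behave alike only when their members are far apart. A manipulation may have a second effect that appears only during encounters, and this becomes confounded with the first as density rises.

Induction could alter adhesion along with length. Attached cells move together, which might pass for shape-driven coordination, although the bias has no established direction or size. We can therefore conclude only that induction changes the correlations.

There is a specific reason for caution. Elongation with cephalexin can sharply increase Antigen 43 autoaggregation in cells that swim normally alone. With the adhesin's gene, flu, deleted, longer cells show collective motion that is no stronger and can be weaker, on evidence from one strain. Because the reason for the extra aggregation is unknown, SulA may or may not do the same, and needs its own test.

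Induced and uninduced cells should be inspected for clumps at 0.07 after the longest recording time. If Antigen 43 causes clumping, both lengths should be remeasured in Δflu. That comparison counts only if the uninduced mutant reproduces the parent's collective motion and chemotaxis, and the induced mutant swims normally without aggregating.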